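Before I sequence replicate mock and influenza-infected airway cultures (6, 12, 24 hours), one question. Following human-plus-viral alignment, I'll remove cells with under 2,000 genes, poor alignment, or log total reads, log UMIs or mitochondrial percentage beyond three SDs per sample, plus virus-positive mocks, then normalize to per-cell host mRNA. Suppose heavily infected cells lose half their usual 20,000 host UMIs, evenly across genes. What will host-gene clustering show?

I want to know what separates a heavily infected cell from a mock cell once both have been processed. If every host gene falls by half, the host total also halves, and each gene's share stays the same. Viral transcripts are excluded from the denominator, so they don't dilute those shares. The loss therefore cancels in expected normalized expression.

Sampling noise doesn't cancel quite so neatly. A cell with 10,000 host UMIs has more zeros and about 1.4 times the relative counting noise of one with 20,000, and log transformation can leave a trace of that depth difference. However, twofold variation is ordinary within a single culture. I could see a mild gradient, but I wouldn't expect it to produce a well-separated population against differences in cell type, cell cycle and interferon response.

Could filtering remove these cells first? At 10,000 host UMIs, I'd roughly expect 2,500 to 3,500 detected genes, so most should clear 2,000, with some loss among the smallest cells. Halving shifts log10 counts by only 0.3, usually well within three standard deviations, and viral UMIs restore part of the total. An even loss also leaves the mitochondrial share of host RNA unchanged. Wholesale exclusion therefore seems unlikely.

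I expect host-gene clustering to show essentially no signature of this uniform loss. Heavily infected cells should mostly remain and mix with otherwise similar cells, separating only where infection also changes particular genes, such as interferon or stress programmes. That mixing would not be evidence against host shutoff. To see the halving, I would plot unnormalized host UMIs against viral counts within each sample and cell type, comparing heavily infected cells with their bystanders.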